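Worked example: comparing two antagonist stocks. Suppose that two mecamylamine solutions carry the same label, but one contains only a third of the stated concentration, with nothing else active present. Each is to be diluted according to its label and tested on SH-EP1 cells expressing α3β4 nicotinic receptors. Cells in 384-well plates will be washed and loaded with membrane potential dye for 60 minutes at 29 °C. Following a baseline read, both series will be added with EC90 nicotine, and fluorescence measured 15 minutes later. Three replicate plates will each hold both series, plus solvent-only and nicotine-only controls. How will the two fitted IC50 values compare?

Our dye responds to membrane voltage, so we see nicotine opening channels as increased fluorescence, and mecamylamine as a reduction in that increase. If a stock contained no antagonist, its wells would stay at the nicotine-only level. Here both contain the same drug, and nothing else active can create or hide a signal.

We might worry that 15 minutes catches the system while channel block, desensitisation or dye distribution is still changing. That could certainly move the absolute IC50. To change our comparison, though, it would have to affect the two series differently. A well labelled 3 µM from the weak stock contains exactly the same drug concentration as one labelled 1 µM from the good stock, so both follow the same time course. Small dispensing delays on a shared plate are very unlikely to rival a threefold difference.

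We might also ask whether the nonlinear relationship between open channels and fluorescence distorts the ratio. We may need to block many receptors before voltage falls, especially at EC90 nicotine. But equal actual concentrations still give equal signals, so that distortion shapes both curves identically.

We therefore expect the weak stock's fitted IC50 to be about three times higher when we plot labelled concentrations. Its curve will sit about 0.48 log units to the right, with the same slope and plateaus, provided both series span the full inhibition range. If we correct for its actual concentration, the curves should coincide.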